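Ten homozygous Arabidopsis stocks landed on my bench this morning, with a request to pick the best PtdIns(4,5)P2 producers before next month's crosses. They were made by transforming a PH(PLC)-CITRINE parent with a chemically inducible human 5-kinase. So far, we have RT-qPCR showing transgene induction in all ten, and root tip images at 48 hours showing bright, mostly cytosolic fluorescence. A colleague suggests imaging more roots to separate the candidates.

I should choose by direct lipid analysis of all ten stocks. More pictures will not settle it, because PH(PLC) can fail to relocate in roots even when the kinase has greatly increased its target lipid. Having plenty of free sensor in the cytosol is no assurance that it would respond.

I need the parent and each stock, with and without inducer, in at least three pools of three roughly six-day-old seedlings. After about 20 hours with 10 µCi of ³²P-orthophosphate per pool, I will extract, run thin-layer plates and phosphorimage them. I will normalize PtdInsP2 and PtdInsP to total labeled phospholipid, then divide induced by mock values for each and for their ratio.

The crosses get stocks that resemble the parent when uninduced and repeatedly exceed its response in both PtdInsP2 and PtdInsP2/PtdInsP. Twofold is my provisional bar, but it is unvalidated and must suit the scatter.

Later, I can cross in a red PH(FAPP1) reporter. Its departure from the plasma membrane would support PtdIns4P consumption, though it cannot rank the stocks.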